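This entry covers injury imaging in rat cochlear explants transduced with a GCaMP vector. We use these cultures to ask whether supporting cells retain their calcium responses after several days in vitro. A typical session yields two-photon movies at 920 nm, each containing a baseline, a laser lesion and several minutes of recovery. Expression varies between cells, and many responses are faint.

1. Reserve indicator-free explants from several littermates and ablate them identically. Match age, culture time, turn, depth, power, gain and lesion size. This step matters most, because damaged mouse cochlea can brighten without indicator. That signal lasts about a minute and is reduced by PPADS, so recovery and drug sensitivity cannot prove calcium. It is also intermittent, so one control is insufficient.

2. Immunostain for GFP after imaging. You need independent evidence of which cells carry GCaMP.

3. Outline expressing cells, non-expressing neighbours and diffuse patches separately on standard-deviation projections. Indicator-independent brightening tends to be dimmer and less distinct, and large regions mix the signals.

4. Subtract background from a quiet area. Average the 30 seconds before ablation for F₀, then calculate ΔF = F − F₀ and ΔF/F₀. A response must rise more than three standard deviations above baseline and then decline. Always compare groups by ΔF too, because dark controls give inflated ratios.

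5. Measure diffuse activity by counting pixels above one fixed threshold chosen for your noise. Remove the preceding 30-second running mean to discount drift, and integrate positive deflections. Leave out the immediate post-ablation deflection, and use regional traces for that interval.

6. Run drug comparisons within each explant at fresh sites, since variation between animals can mask effects. Add drug-free pairs to detect order effects. Treat indicator-free explants likewise, because their brightening may also fall.

7. Label a response as calcium only if it follows expressing cells and clearly exceeds the controls. Require a larger drug-induced drop as well. Check single cells, whose repeated transients can blur into a slow average. If controls are missing, record only a fluorescence increase and its drug sensitivity.

8. Keep the control measurements for each rig. The confound has little documentation, its attribution to cell shrinkage is inferred, and its size in rat cultures needs measuring. Bright, sharply cellular signals are probably mostly genuine.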